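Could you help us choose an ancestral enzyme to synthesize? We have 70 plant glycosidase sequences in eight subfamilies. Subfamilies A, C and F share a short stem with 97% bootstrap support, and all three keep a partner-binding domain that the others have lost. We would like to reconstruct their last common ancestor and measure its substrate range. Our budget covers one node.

First establish whether that ancestor is exclusive to A, C and F. Reconstruction takes the tree as given. A binding partner may have slowed these subfamilies, leaving them clustered while their faster relatives attracted one another. Bootstrapping would simply repeat that bias.

1. Score divergence apart from your tree by counting substitutions private to each sequence in otherwise conserved columns.
2. Build 100 alignment-length random sequences of average composition. Place each separately by parsimony, using 20 random addition orders, and log attachments to tips and stems.
3. Prune whatever draws at least 5%, then rescore. Allow about four passes, relying on ranks as the set shrinks. This matters because even twofold branch differences may be enough, although evidence for that figure is thin.
4. Rescore using just the slowest enzyme per remaining subfamily, as near relatives hide each other's changes.

Should A, C and F come out slowest, divergence explains your node as well as kinship does. The domain already predicts it, so postpone synthesis until shared indels or intron positions corroborate it. Otherwise, choose a node that cuts across both patterns.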